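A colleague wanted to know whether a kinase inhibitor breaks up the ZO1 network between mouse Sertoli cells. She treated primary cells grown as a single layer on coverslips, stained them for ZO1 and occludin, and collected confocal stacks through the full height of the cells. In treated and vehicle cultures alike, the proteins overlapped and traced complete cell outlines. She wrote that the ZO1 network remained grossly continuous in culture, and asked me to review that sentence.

Her sentence can stand. Overlapping ZO1 and occludin can mislead in testis cross-sections, where the junctional mesh is cut edge-on and looks like basal dots and arcs whether it is whole or broken. That situation calls for confocal surface views of whole-mount tubules. Her cells, however, lay flat on coverslips, so her stacks already show the mesh face-on, and fragmentation would appear as interrupted outlines. I told her to present maximum-intensity projections of treated and vehicle cultures side by side and keep the conclusion as written.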